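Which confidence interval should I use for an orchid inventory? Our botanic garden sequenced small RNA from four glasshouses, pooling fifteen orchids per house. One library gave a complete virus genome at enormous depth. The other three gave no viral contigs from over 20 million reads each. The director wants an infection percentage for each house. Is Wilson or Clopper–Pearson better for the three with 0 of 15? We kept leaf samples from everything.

Neither applies yet, because you have not observed fifteen negative plants. You have a library in which nothing viral assembled, and that can happen with most or all contributors infected. The reads depend on how much virus is present and how actively the plant cuts it into small RNAs. Your spectacular library therefore cannot tell you the sensitivity of the other three.

Extract the saved leaves individually, reserve some of each extract, and rebuild the four pools. Test them all by RT-PCR for your assembled virus and others known from local collections. Make sure the primers match your assembly, include positive and negative controls, and confirm bands by sequencing. Repeat surprising positives from a fresh extraction.

Next, assay all fifteen orchids from any pool that amplifies. Now you have x positives out of 15, and either interval is reasonable.

There is little evidence on how often this problem affects orchids, so note where the two assays disagree. If RT-PCR is unavailable, tell the director that sequencing did not detect the virus in three houses and that the number infected is unknown.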